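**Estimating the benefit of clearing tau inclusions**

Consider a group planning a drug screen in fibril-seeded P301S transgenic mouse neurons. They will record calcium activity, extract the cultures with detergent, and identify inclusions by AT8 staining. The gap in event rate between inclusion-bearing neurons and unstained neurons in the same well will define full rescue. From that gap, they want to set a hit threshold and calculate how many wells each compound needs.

The rescue target rests on neurons that look unstained after extraction. In seeded P301S transgenic cultures, detergent removes diffuse and punctate AT8 from cells without inclusions. If those cells also function abnormally, the gap may understate the deficit, distorting both the hit threshold and the well count. Whether the staining is harmful early pathology or secondary phosphorylation remains unsettled.

The most important change is to add unseeded P301S cultures. Findings on staining and activity vary between laboratories, so establish both locally.

1. Prepare replicate seeded and unseeded cultures. Fix some in 4% paraformaldehyde without detergent, permeabilise afterwards, and stain for AT8 and a neuronal marker. Extract sister coverslips to confirm insoluble inclusions.
2. Image somata and neurites with identical, sensitive settings, and measure AT8 blind in inclusion-negative neurons. Weak axonal signal can occur without seeding.
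3. If seeding raises unextracted AT8 beyond the scatter between replicates, classify without extraction. A reasonable first scheme, though unvalidated, has three classes scored blind to activity: inclusion-bearing, diffuse or punctate only, and within baseline. Start with thresholds at the 95th to 99th percentile of identically processed unseeded P301S neurons.
4. If the signal is similarly high or low in both conditions, score only inclusions, using MC1, pFTAA or extraction. Neighbours may still be affected.
5. Record activity in seeded and unseeded cultures of both P301S and non-transgenic neurons. The non-transgenic pair tests for effects of fibrils without mutant tau.
6. Accept neighbours as the reference only if enough of them match unseeded P301S neurons in staining and activity. Otherwise use the unseeded cultures, a workable reference that cannot show whether inclusions act only on their own cells.

Define full rescue as the gap between inclusion-bearing neurons and the chosen reference. If that gap is reproducible, set the hit threshold as a fraction of it, and calculate well numbers from that threshold and the variation between cultures.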